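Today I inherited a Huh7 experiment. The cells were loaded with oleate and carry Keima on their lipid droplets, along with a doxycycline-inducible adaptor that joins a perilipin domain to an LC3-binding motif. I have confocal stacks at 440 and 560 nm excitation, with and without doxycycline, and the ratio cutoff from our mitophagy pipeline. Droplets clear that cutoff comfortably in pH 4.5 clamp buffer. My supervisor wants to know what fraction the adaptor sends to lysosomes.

That cutoff assumes a lysosome full of fat stays fully acidic. Forced droplet delivery can weaken acidification, so I could miss the most droplets in the doxycycline wells. The clamp can't reveal this, because it imposes the pH.

I therefore need new stacks with tagged LAMP1 and a spectrally separate lipid stain, scoring enclosure in three dimensions. LysoTracker would share Keima's blind spot. My baseline should be an equally expressed adaptor that cannot bind LC3.

I'll reset the background-corrected I560/I440 cutoff to the 99th percentile in neutralized cells. In each condition, I'll find the fractions passing among enclosed droplets (s), free droplets (b) and all droplets (p). The lysosomal fraction is (p − b)/(s − b). If s nears b, I'll use enclosure counts directly.

Could delivered lipid also be leaving? I'll check surface LAMP1 without permeabilizing, plus triglyceride in cells and serum-free medium after six hours. Export would make my snapshots understate cumulative delivery.

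The undercount's size is unknown. If s stays high throughout, plain thresholding will do.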